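Standard high-glucose medium holds 4.5 grams of sugar per litre, enough to hide a chemical reaction. In human cells raised on it, peroxide can leave the protein p53 looking barely oxidised, probably because glucose powers rapid repair. Removing the sugar only during exposure doesn't help, whereas growing and treating the cells in low glucose does.

Mice supply a stranger example. Some learn to fear a tone more readily after watching others hear it and receive shocks. House the watchers alone from the day before, and their later learning weakens, though nobody knows why. In both cases, the outcome is partly settled before the test begins.

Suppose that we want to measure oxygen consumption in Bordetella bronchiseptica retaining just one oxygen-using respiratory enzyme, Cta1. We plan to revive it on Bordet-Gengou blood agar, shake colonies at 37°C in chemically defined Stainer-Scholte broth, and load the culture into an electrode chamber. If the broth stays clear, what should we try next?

These bacteria also arrive with a past that may outlast the move. Their blood plate corresponds to the sugary medium or solitary cage, and the broth is their test. Blaming the enzyme could make us abandon a perfectly usable strain.

The resemblance tells us where to look, but supplies neither a mechanism nor a cure. With the mice, one simply avoids isolation. Here, the known remedy adds a step: the Cta1-only strain won't grow in this broth straight from blood agar, but grows much like wild type after a passage on solid Stainer-Scholte medium. Why remains unexplained.

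So set the broth, with its usual supplement, using about 1.5% agar. Restreak 72-hour blood-agar colonies onto it, provisionally allow two to three days at 37°C, and inoculate fresh broth from single colonies. Send any wild-type reference along the same route.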